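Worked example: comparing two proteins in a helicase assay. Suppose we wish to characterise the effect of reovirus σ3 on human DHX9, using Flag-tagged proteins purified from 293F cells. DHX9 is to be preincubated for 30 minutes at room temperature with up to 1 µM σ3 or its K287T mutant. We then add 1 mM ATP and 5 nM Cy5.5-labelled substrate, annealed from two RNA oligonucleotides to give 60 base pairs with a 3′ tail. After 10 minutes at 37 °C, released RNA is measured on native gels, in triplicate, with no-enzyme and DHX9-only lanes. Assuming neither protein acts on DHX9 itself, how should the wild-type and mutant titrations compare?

The substrate is double-stranded RNA, and σ3 is a double-stranded RNA-binding protein. Sixty base pairs is long enough for it to bind, and at 1 µM it outnumbers the duplex 200-fold. With an affinity very roughly in the tens to hundreds of nanomolar, it should coat most of the substrate at the top of the titration, obstructing DHX9 and stabilising the duplex. Preincubating the proteins does not prevent this, because free σ3 binds the RNA once it is added. K287T is defective in double-stranded RNA binding, so the effect is not shared.

We should therefore expect wild-type σ3 to reduce released RNA as its concentration rises, while the mutant stays near the DHX9-only level, even though neither acts on the helicase. The no-enzyme and DHX9-only lanes cannot distinguish this from direct inhibition.

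To separate the two, measure substrate binding by gel shift over the same concentrations, then repeat the unwinding assay with a DHX9 substrate that σ3 demonstrably does not bind. On our assumption, both titrations would then be flat.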